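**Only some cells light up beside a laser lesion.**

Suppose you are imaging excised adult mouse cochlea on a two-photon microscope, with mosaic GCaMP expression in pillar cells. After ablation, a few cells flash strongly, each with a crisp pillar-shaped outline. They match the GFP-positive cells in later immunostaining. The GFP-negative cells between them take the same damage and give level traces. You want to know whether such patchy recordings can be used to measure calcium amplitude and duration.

**Match the responding cells to the expression map.** This decides how to read the movie, and here the match is already in hand. Bright transients follow the outlines of expressing cells, while equally damaged non-expressing neighbours stay flat. The light can be read as GCaMP reporting calcium, and the patchiness reflects mosaic expression.

**Know when to be concerned.** Excised mouse cochlea can brighten under two-photon imaging even when it contains no indicator. In adults this mainly follows damage and lies mostly in the outer hair cell region. The damage response lasts about a minute, much like an averaged GCaMP response, so duration cannot tell them apart. A dim signal, or a haze spreading across cell borders, would need comparison with identically damaged indicator-free tissue. Your recordings show neither, and the level neighbours show that intrinsic light is not contributing appreciably.

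**Carry out the standard analysis.**

1. Correct any sideways movement, and exclude frames that contain the ablation pulse.
2. Make a standard-deviation projection and align it with the GFP image.
3. Outline each surviving expressing cell, including any that did not respond, and note its distance from the lesion.
4. Extract the mean intensity of each outline in every frame, and subtract the detector offset.
5. Average the frames before ablation to get F0, then calculate ΔF/F0 = (F − F0)/F0.
6. Measure the peak and the width at half maximum, checking that the brightest frames have not saturated the detector.
7. Calculate the responding fraction from expressing cells only, since the others cannot report calcium.
8. Summarise by animal, and show a neighbouring non-expressing trace beside your example cell so that readers can see the contrast.

Nothing in this pattern needs fixing. Keep the recordings and report the amplitudes and durations as pillar cell calcium responses.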